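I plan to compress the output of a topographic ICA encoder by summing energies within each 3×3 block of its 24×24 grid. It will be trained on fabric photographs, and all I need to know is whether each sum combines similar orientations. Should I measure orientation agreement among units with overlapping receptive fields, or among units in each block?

Agreement among neighbors in a learned layout can mislead when it is taken to describe the outside world. Topographic ICA has only local retinotopy, so orientations that cluster on its grid can be intermingled across the image. A claim about primate-like maps would have to be tested at the fitted receptive-field centers.

Your encoder may well be scrambled in that way, but your sums are defined by grid membership. The same nine units get added, whatever other units view their part of the fabric, so scrambling can't change your answer.

Use the blocks. Double the orientation angles, and compute their circular variance within each block. Since you aren't asking the grid to represent cortex or visual space, you can measure on it directly.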